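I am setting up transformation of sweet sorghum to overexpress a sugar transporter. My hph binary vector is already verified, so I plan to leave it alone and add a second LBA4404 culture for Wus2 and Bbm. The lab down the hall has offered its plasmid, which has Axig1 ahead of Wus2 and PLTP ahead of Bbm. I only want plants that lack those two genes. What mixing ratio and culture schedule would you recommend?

**Accepted answer:** Before anything else, obtain a plasmid that has PLTP driving Wus2 as well as Bbm. That matters more than the ratio. The plants you are after grow from transporter-only cells, which borrow their WUS stimulus from adjacent cells. Weak Axig1 expression is adequate when everything sits on one T-DNA, but your neighbours' plasmid could give you nothing. This has not been proved with otherwise identical vectors, so include theirs as a small comparison if you are curious.

Once you have the strong version, bring each culture to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet. Combine nine parts transporter with one part morphogene, and infect 1.5–2 mm embryos for five minutes. Co-cultivate for a week in darkness at 24°C, rest for another week, mature on 20 mg/L hygromycin, and root without it.

Genotype everything, since up to about a fifth of regenerants may be escapes and as many as half of the true transformants may contain morphogenes. Your cultivar could respond poorly, so let the first batch set your expectations.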